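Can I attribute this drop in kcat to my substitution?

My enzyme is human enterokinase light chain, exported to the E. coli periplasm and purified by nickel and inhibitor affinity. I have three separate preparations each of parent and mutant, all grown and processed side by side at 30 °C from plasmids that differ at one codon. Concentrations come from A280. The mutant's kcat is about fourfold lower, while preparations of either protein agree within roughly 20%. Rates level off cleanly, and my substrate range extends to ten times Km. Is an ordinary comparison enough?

Yes, run the ordinary comparison and report the drop as an effect of the substitution.

The time to hesitate with this enzyme is when parent and mutant come from differently coded genes or from cultures at different temperatures. Such differences can shift apparent kcat severalfold in an unchanged protein, and inhibitor affinity does not reliably erase them. Your plasmids differ at one codon and were expressed together at 30 °C, so that explanation is unavailable. You have nothing to rebuild.

1. Fit each preparation separately to v = Vmax[S]/(Km + [S]). Your curves plateau without turning down, so they need no substrate inhibition term, and reaching ten times Km is enough to separate the two parameters.
2. Divide each Vmax by the molar enzyme concentration in that assay to obtain kcat, and then calculate kcat/Km.
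3. Give the mean and standard deviation of each constant for each protein. Your sample size is three preparations, however many wells you read.
4. Compare the log-transformed kcat values with Welch's t test. Back-transform the difference and its confidence limits to get the mutant-to-parent ratio and its interval. A fourfold change lies far outside scatter of about 20%.
5. Describe the constructs, the expression conditions and the extinction coefficient in your methods, making clear that kcat is expressed per total protein measured by A280.

As with any kcat based on total protein, the result does not say how the substitution lowers activity. It might slow catalysis or leave fewer molecules properly folded. If you later want to distinguish those, titrate the active sites, report their fraction of total enzyme, and divide Vmax by their concentration. Either outcome would still be a consequence of the mutation.

For now, you can write that the substitution lowered apparent kcat about fourfold relative to the parent produced under identical conditions.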